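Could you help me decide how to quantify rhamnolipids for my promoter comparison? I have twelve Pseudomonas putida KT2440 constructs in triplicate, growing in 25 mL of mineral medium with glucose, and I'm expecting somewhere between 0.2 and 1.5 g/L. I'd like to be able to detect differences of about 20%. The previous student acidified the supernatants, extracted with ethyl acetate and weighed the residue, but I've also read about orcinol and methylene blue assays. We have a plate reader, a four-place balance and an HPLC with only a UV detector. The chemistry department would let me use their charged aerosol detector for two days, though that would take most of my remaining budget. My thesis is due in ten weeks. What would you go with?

I'd use orcinol on extracted supernatants for all 36 cultures, then confirm the key comparisons on the charged aerosol detector (CAD) if the budget allows. Orcinol is cheap and sensitive enough, and it suits ranking constructs that should make the same congeners. Weighing is too crude, since your weakest cultures contain only 5 mg in total and other material co-extracts.

Here is how I'd run it:

- Adjust cell-free supernatant to pH 3, correcting any overshoot with NaOH. Too much or too little acid encourages an interphase, a layer between the liquids that can trap product.
- Extract 0.5 mL three times with an equal volume of ethyl acetate, centrifuging each time. Avoid aqueous carryover, because glucose reacts strongly.
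- Dry the pooled extracts and redissolve in 0.5 mL of dilute sodium bicarbonate, diluting further as needed.
- Mix 100 µL with 900 µL of fresh 0.19% orcinol in 53% sulphuric acid, heat at 80 °C for 30 minutes, cool and read at 421 nm.
- Include rhamnose standards from 0 to 100 mg/L, an empty-vector culture, a medium blank and one pooled sample in every run. Report rhamnose equivalents, both per litre and per unit biomass.

Spend the first week extracting one supernatant six times and checking spike recovery in the extract, aiming for a coefficient of variation near 5%. The best pH may vary, so if an interphase persists, try pH 2, 3, 4 and 5 and keep whichever recovers most. Biological scatter will probably be your real limit. With 10% variation between cultures, triplicates will often miss a 20% difference, so repeat the closest contenders with five or six cultures each.

The alternatives have their places:

- CAD is the better main method if the pilot is noisy or you need absolute titres or congener ratios. Two days should cover 36 samples plus rhamnolipid standards, provided chemistry has a working method.
- Your UV HPLC can work after derivatisation to phenacyl esters, but I'd only spend the development time if CAD falls through.
- Methylene blue avoids sugar interference, but needs chloroform and responds to other anionic surfactants.

Freeze spare aliquots of everything, and pencil in the CAD for week five so you have time to write.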